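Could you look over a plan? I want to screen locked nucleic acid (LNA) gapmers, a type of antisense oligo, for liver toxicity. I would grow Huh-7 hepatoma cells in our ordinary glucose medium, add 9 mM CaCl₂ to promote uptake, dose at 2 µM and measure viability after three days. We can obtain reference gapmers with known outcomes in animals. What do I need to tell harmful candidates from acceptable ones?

Choose the sugar in your medium before you screen. In calcium-dosed Huh-7 cells, one LNA gapmer whose liver-targeted form injures mouse liver kills markedly fewer cells in glucose than in galactose. How widely that extends to other sequences is unsettled, but any candidate that behaves likewise would look too safe under your plan.

Make glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, plus a matching glucose version. On one plate, give each medium untreated wells, a known hepatotoxic gapmer and a single-stranded gapmer tolerated in animals, with both oligos at 2 µM. Read viability at 72 hours, because earlier negatives are unreliable. Subtract cell-free blanks and divide by the untreated signal from the same medium.

If untreated or tolerated wells suffer, adjust the medium, calcium or dose. If neither medium reveals toxicity, check uptake and expose for longer. Then screen in galactose if it separates the two controls better, and keep glucose if it does at least as well.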